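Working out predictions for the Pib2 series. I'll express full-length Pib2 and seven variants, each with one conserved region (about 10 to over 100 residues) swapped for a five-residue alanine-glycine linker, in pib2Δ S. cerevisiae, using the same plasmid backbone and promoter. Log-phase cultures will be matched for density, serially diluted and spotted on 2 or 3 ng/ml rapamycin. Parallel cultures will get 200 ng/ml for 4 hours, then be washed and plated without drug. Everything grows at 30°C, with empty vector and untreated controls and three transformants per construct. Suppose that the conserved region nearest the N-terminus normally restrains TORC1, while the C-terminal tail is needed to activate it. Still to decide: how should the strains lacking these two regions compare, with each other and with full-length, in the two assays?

The two assays ask related questions. Growth on 2 or 3 ng/ml rapamycin reflects how much TORC1 activity remains under partial inhibition, while recovery from 200 ng/ml reflects the ability to reactivate it after arrest. Removing a restraint should help, and removing an activating element should hinder.

Altered protein abundance could complicate this, because a shared promoter does not guarantee equal stability. To reverse the prediction, however, the N-terminal variant would have to lose enough protein to outweigh its release from inhibition. Replacing a segment in this largely disordered part of Pib2 with a flexible linker is unlikely to do that. Extra tail-deleted protein would not restore an essential activating function, and less would leave it equally inactive. An immunoblot would strengthen the mechanistic interpretation, but the expected order stands.

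On low-dose rapamycin, the N-terminal deletion should grow best, reaching higher dilutions than full-length, while the tail deletion should grow worst, at or near the empty-vector level. After the pulse, the tail deletion should again recover poorly or not at all. The N-terminal deletion should recover at least as well as full-length and far better than the tail deletion. Its advantage over full-length may be small or visible only early, because full-length cells already recover efficiently. Untreated spots should look broadly alike, since Pib2 is dispensable for ordinary growth when the Gtr pathway is intact.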